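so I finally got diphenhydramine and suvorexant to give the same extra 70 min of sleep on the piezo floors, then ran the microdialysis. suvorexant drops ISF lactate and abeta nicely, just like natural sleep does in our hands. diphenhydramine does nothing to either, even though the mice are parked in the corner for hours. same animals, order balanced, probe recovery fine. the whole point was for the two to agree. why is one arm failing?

The arm probably isn't failing. My bet is that the two drugs aren't matched on real sleep. Piezo reads stillness and regular breathing as sleep, so diphenhydramine's 70 minutes could be largely sedated wakefulness. That error depends on the drug, so subtracting vehicle won't remove it. Lactate normally falls promptly in NREM, and its staying up alongside abeta fits that explanation.

The next possibility is real but abnormal sleep. Diphenhydramine also blocks muscarinic receptors, which alters cortical activity and suppresses REM, whereas suvorexant gives more natural architecture. Less likely, the extra sleep is scattered in short bouts that your dialysis fractions average away.

First, align your existing fractions with the piezo traces, correcting for tubing delay. If lactate falls during long bouts, suspect dilution and shorten the lactate fractions to 10 or 15 minutes. Then record EEG/EMG with video and piezo in four to six mice on vehicle and both drugs, at the same doses and clock time. Compare the drugs on total and NREM sleep, keeping light and dark phases separate. Antimuscarinics can produce slow waves in awake animals, so check muscle tone and arousability as well as delta power.

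If the mice are awake, rematch doses on EEG sleep. Simply raising diphenhydramine adds more muscarinic block. Low-dose doxepin is a more selective H1 antagonist, but it may fool the floors too, so it also needs EEG matching. If EEG confirms closely matched sleep gains with consolidated NREM and both analytes still stay flat, you have a finding: sleep duration alone isn't enough to lower them. Until then, you can't rule out duration.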